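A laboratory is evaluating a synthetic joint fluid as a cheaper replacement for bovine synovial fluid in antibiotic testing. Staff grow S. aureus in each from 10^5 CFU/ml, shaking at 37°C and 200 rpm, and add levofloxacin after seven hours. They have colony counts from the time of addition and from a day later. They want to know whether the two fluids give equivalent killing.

Begin with the measurement: log kill = log10(count at dosing ÷ count 24 hours later). An intact aggregate yields one colony, so both counts require dispersal by sonication and proteinase K.

Survival depends on the drug, the fluid and possibly the size of the aggregates treated. Size, in turn, depends on incubation time. In natural fluid, aggregates span 5–30 µm at about 6 hours and become visible by about 9. A substitute may run faster or slower. Equal waiting times therefore need not give equal sizes, and the seven-hour comparison confounds fluid with size.

It follows that size should be fixed and time allowed to vary. Reported timings conflict, so measure your own for each fluid in the final vessel, using SYTO 9 and confocal microscopy. Dose when most cells occupy 5–30 µm aggregates and no clumps are visible, checking that loads are comparable. Dose a second set once clumps can be seen.

Since real infections can contain either form, a general claim of equivalence requires similar log kills at both sizes.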